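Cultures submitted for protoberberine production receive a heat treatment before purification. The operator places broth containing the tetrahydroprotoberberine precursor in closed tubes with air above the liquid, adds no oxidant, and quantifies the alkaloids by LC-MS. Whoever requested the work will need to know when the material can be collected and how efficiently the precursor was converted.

1. Assay an untreated portion, so existing product is not credited to heating.
2. Allow about 36 hours at 98 °C. Four hours removes most precursor but may deliver only a quarter of the attainable product, which forms slowly.
3. Compare replicate tubes twelve hours apart, extending treatment until product is steady, because 36 hours is not a proven optimum. Only then count missing material as lost.
4. Divide moles of newly formed product by moles of initial precursor. Never borrow this efficiency, since it varies between broths from around one third to four fifths.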